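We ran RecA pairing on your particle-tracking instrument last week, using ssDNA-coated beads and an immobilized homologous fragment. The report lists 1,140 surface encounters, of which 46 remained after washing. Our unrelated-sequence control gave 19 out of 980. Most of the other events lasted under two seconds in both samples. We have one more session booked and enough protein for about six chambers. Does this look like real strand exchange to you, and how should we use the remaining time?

It looks like homology-dependent pairing, but doesn't yet prove exchange. Retention was 4.0% versus 1.9% (p about 0.005), although chamber variation could produce that difference. The brief contacts are probably ordinary collisions or homology sampling.

I'd run three homologous and three unrelated chambers, alternating them with one bead preparation and identical washes. Add a homologous chamber without RecA if time allows, since it costs no protein.

Count survivors, flush out ATP and magnesium to release RecA, and recount after ten minutes. Avoid SDS or proteinase K, which can destroy the anchors. Homology-specific survivors with the expected tether motion would support exchange, while losing them suggests protein-held joints.

Beforehand, check that the anchored strand is complementary to your bead's ssDNA, because otherwise complete exchange releases the bead. Short, blunt targets can also react poorly in this assay. If yours is one, consider remaking it with 35 to 40 complementary nucleotides of the anchored strand exposed at each end. The no-RecA chamber is then essential, to exclude simple annealing.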